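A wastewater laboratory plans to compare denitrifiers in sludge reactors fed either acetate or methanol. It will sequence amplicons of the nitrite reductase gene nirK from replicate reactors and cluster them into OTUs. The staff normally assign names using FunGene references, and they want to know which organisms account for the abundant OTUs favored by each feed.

**Question 1. What could prevent the laboratory from getting its names, and how sure can it be?**

The usual references may leave important OTUs unnamed. For nrfA in agricultural soil, FunGene's plain lineages classify many abundant, treatment-responsive OTUs only as Bacteria, while a clade-labeled database leaves far fewer unclassified. Those extra names have not been shown to be more accurate. The gain might come from labels that separate a taxon's different gene clades, or from closer references such as environmental clones. The benefit is not established for sludge nirK, so the laboratory should test for it.

**Question 2. How should it set up the test?**

First, gather nirK references with established clade assignments. Include environmental clones within those clades, especially from sludge, and pad their missing ranks.

Second, save one copy with plain lineages and another with every rank prefixed: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. Take each clade from the gene sequence's assignment, never from the organism's name.

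Third, withhold a set of sequences of known identity from both copies and from the usual database.

Fourth, classify the OTU representatives and the withheld sequences against all three with the Wang method in mothur's classify.seqs. Use one cutoff throughout. A value of 50% is workable, though not proven best, and measures bootstrap support rather than sequence identity.

Finally, count the target OTUs named to the required rank and the errors among the withheld sequences. Tally clone-only matches separately, because they identify a clade without identifying an organism.

**Question 3. Which database should it adopt, and what should it report?**

If the usual database reliably names the needed OTUs, keep it. If the unprefixed set supplies the gain, reference content is responsible, so use those references. If prefixes add further names without more errors, keep the prefixes. If neither helps, seek closer references. Report each OTU's deepest supported taxon, with its clade where assigned. Leave unsupported OTUs unclassified, and give clone-only matches by clade alone.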